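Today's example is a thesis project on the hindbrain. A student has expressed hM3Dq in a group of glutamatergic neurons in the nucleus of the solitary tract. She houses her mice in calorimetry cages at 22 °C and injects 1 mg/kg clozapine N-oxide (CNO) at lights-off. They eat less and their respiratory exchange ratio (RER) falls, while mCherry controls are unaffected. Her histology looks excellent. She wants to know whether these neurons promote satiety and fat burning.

The number that should catch your eye is 1 mg/kg. That dose is routine, yet it can drive brainstem neurons hard enough to push a mouse towards torpor. A torpid mouse cools, eats little and lives on fat, so general metabolic suppression could account for part of both findings. Her histology and controls cannot settle this, because the suppression would come from the very neurons she targeted.

Above all, she needs to bring the dose down while watching temperature and energy expenditure. She should give the mice three days to settle, record three baseline days, and then compare vehicle with 0.03, 0.1, 0.3 and 1 mg/kg. She takes body temperature before injection and at 2 and 24 hours. She also reports the room temperature, since 22 °C is cool for a mouse and favours torpor.

With gases in ml/h, RER is VCO2/VO2, expenditure in kcal/h is (3.941 × VO2 + 1.106 × VCO2)/1000, and fat oxidation in mg/h is 1.67 × (VO2 − VCO2). You need that last figure because fat can supply a larger share of a smaller budget without any extra being burned. Plot everything hourly, since a daily mean can swallow a two-hour dip.

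Her feeding claims should rest on the lowest effective dose that spares both expenditure and temperature, with higher doses reported separately. That may be near 0.03 mg/kg, but the evidence for this figure is narrow, so her own series must decide. If no dose separates the effects, she reports them together.

Two checks remain. Eating less lowers RER anyway, so she removes food an hour before a daytime injection and asks whether RER falls below the vehicle plateau, remembering that slower gastric emptying could contribute. And because a warm mouse can still feel sick, she tests conditioned taste avoidance before she writes "satiety".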